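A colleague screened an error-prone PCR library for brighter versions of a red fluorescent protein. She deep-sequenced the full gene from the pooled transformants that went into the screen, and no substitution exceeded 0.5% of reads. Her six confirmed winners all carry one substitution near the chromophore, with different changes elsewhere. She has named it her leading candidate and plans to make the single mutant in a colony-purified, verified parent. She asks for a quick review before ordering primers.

Her plan is sound, and she should order the primers. A mutation common to all winners can mislead when it was already widespread before screening, as happens if a minor template variant or an early copying error takes over during library preparation. That possibility matters when the only reference is a read of the template. Here she measured the very pool that she screened, and the substitution started at no more than one clone in two hundred. A neutral change that rare would almost never appear in six distinct winners by chance. Sequencing a handful of unselected colonies would add little to what she already knows.

The ordinary reading therefore applies: the screen enriched the substitution, and it is the best candidate for the added brightness. She should introduce it into her parent plasmid, confirm the construct, and transform both plasmids into fresh cells. Comparing fluorescence per unit of cell density in replicate cultures will show its effect. Including the original winners will show whether it accounts for their whole improvement or whether their other changes also contribute.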